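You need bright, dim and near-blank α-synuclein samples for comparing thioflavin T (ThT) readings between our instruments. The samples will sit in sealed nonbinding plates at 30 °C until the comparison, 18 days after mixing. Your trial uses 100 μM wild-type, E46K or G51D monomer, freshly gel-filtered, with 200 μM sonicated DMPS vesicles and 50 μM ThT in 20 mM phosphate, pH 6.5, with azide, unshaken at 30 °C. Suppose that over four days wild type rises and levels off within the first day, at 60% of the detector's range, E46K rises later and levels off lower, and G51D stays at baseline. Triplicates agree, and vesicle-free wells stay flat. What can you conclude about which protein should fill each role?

At four days you have the three levels you want, and the obvious artefacts look unlikely. Fresh gel filtration and agreeing triplicates argue against stray seeds, flat vesicle-free wells tie the signal to lipid, and a plateau at 60% of range is unlikely to be detector saturation. Azide and sealing should limit microbial growth and evaporation.

The comparison samples, however, will be two weeks older than anything you have observed, and these proteins are moving at different speeds. You may therefore be comparing different stages of a reaction, which would make their order temporary.

The wild-type plateau would be reassuring if it meant the protein had been used up. But you have only two lipid molecules per protein, and lipid-induced assembly consumes several for each protein incorporated. I would expect the signal to level off because available lipid has run short, leaving most of the monomer in solution. That leaves fuel for a second rise if the early protein-lipid fibrils reorganize into forms that can grow without more lipid.

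This matters for each role. E46K could enter such a phase and overtake wild type, particularly as fibril forms differ in ThT brightness. Wild type could itself rise off scale. G51D binds membranes more weakly, so its baseline may be a long lag that ends before day 18. Unshaken, nonbinding plates make fresh nucleation in solution less likely, but they do not stop existing aggregates from maturing. Nor do the vesicle-free wells settle this, since they lack the surface that starts the process. None of these changes is certain, but four days cannot exclude them.

I would leave the roles unassigned and keep the present plate sealed at 30 °C through day 18, reading it briefly each day at fixed gain, then assign them from the levels it reaches and prepare the comparison plates identically. Wild type as bright, E46K as dim and G51D as near-blank is supported only for day four. I am confident the extra fortnight is justified, though I cannot tell from these traces whether that order will survive it.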